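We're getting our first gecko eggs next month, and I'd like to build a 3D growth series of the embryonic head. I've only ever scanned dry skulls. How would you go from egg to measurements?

I'd use iodine-stained microCT, since embryonic heads show little contrast unstained. Pilot it on two or three embryos first.

1. Incubate at a constant temperature, around 28°C for leopard geckos, without turning the eggs. Aim for eight to ten ages with five embryos each, sampling more densely early. Development is already underway at laying.
2. Open eggs in PBS, euthanize under your approved protocol, and photograph with a scale. Stage by morphology (Wise and colleagues, 2009, covers leopard geckos).
3. Fix in 4% paraformaldehyde at 4°C, overnight for small embryos and two to three days for large ones.
4. Scan older embryos unstained first, because iodine obscures bone.
5. Stain in buffered Lugol's at about 1% total iodine, allowing a day for small heads and up to a week near hatching. A quick scan will reveal any unstained core.
6. Mount in 1% low-melting agarose in a sealed tube. Start at 50 to 70 kV with 4 to 10 micron voxels.
7. Landmark in 3D Slicer with SlicerMorph, then analyze shape against centroid size in geomorph. Early and late stages may need separate landmark sets.

Phosphotungstic acid gives excellent detail in the youngest embryos but penetrates older skin poorly. Unlike skulls, embryos shrink considerably, so keep the chemistry consistent and check scans against your fresh photographs.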